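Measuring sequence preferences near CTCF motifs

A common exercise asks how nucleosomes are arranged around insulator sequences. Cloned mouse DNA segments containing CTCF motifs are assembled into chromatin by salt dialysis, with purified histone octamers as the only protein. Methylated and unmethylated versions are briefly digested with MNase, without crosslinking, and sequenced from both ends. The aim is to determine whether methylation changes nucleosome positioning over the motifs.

The choice of fragment window depends on what could protect the DNA. In lightly digested native chromatin from cells, bound CTCF or REST sites can yield fragments of about 122–137 bp that contaminate nucleosome profiles. There, one follows these separately, maps flanks with 162–188 bp, and uses histone and factor ChIP to distinguish factor from fragile nucleosomes. Evidence for that behaviour varies among laboratories and should be checked in each preparation.

Here, histones are the only protein assembled on the DNA. No CTCF occupies the motifs, so the ordinary analysis applies, and discarding 147 bp fragments would waste good data.

Retain a core window of about 138–161 bp, checking on a length-versus-position plot that it represents the particles well. Confirm that the two assemblies were digested comparably. Align fragments on the motif, count midpoints in 10 bp bins, smooth over three bins, and divide by the regional mean. A peak over the motif can be read as a positioned nucleosome, and reproducible differences between the curves as changes in positioning.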